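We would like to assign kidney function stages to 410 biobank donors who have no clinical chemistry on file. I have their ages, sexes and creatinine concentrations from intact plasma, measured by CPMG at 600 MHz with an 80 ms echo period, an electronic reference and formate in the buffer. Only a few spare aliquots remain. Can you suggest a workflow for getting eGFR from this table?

The eGFR equations expect total creatinine. CPMG misses signal through protein binding, so your table would make kidneys look healthier than they are. Fast-exchange binding leaves a matching increase in linewidth, from which you can estimate the total.

First, record a well-shimmed, protein-free creatinine and formate standard with the original buffer, temperature and apodization. Fit the full widths at half height, in Hz, there and in every donor's spectrum, separating creatinine carefully from creatine. Then calculate:

`Excess = (donor creatinine width − standard creatinine width) − (donor formate width − standard formate width)`

`Total = Tabulated concentration × (0.9984 + 0.567 × Excess)`

The formate term removes shimming differences. An excess of 0.70 Hz would turn 80 µM into about 112 µM, enough to change a stage. Use each donor's own factor, with no further T₂ correction.

The coefficients come from one instrument, so test them against methanol extracts of your spare aliquots. Finally, calculate eGFR from these linewidth-corrected estimates, flagging donors whose stage would change with a 10% creatinine error.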